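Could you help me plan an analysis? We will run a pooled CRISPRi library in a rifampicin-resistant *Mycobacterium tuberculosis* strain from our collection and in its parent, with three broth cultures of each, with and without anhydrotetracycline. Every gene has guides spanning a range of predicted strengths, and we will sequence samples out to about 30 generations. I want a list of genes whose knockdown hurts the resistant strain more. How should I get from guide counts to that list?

Score each gene twice, by the area between the strains' dose-response curves and by their gap at zero predicted guide strength. In screens like yours, some genes show no dose response and fit poorly. They tend to be very sensitive to knockdown in the parent and even more so in the mutant. You want those genes, and area alone can miss them.

1. Estimate each guide's log2 fold change, induced versus uninduced, at the same generation in both strains. Using 25 generations works.

2. Keep genes whose guides are all heavily depleted, even if the curve is flat.

3. Scale predicted strength s from 0 to 1. For each gene and strain, make a Bayesian fit of f(s) = B/(1 + exp(−H(s − M))), where B is the depletion plateau, H the steepness and M the midpoint.

4. Leave f(0) free and allow negative M, or the curve cannot start near its plateau. Zero strength represents a theoretical weakest targeting guide, and guides scored near zero can still repress.

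5. From the posterior draws, calculate the area between the curves and f_resistant(0) − f_parent(0). A negative value of the latter predicts that the weakest knockdown costs the resistant strain more.

6. Call a candidate when the 95% posterior interval of either difference excludes zero. This step matters most, because demanding both would remove the genes the second score adds.

7. Check the genes called only at zero strength, since many could be unstable intercepts from poor fits. Compare their between-strain gap in raw weak-guide depletion with the gap for similarly depleted guides against uncalled genes. A consistently larger gap over several guides supports a difference specific to the gene.

Report the union as your candidates, giving the direction of each difference and the score that called it.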